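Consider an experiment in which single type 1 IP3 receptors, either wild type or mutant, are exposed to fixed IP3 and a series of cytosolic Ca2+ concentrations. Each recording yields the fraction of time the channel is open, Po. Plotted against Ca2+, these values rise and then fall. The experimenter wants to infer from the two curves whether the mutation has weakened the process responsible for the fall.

Every such curve depends on the free ATP present, because free ATP tunes the receptor's response to Ca2+. The design follows from that dependence.

Approximate the ATP effect as f = [ATP]/(EC50 + [ATP]), with an EC50 of about 150 µM. In Mg-free solution, 5 mM gives f ≈ 0.97, while 100 µM gives f = 0.4. The customary choice for maximal activity thus examines only the saturated extreme. There, a defective mutant can be inhibited as fully as wild type, and altering IP3 does not separate them. Agreement at saturation therefore cannot establish agreement below it. It follows that the primary comparison belongs at 100 µM Na-ATP, without Mg2+, using 1 µM IP3. If Mg2+ is included, calculate free ATP. For another subtype, measure its EC50 and work near that.

Reducing ATP barely lowers the peak but displaces it toward higher Ca2+. Hence sampling must cover 0.05, 0.2, 1, 10, 30, 100 and 300 µM, and further if required, with replication concentrated on the wild-type descent.

ATP also binds Ca2+, so changing it disturbs the horizontal axis. Each solution therefore needs a suitable chelator and its own calculation and measurement of free Ca2+.

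Establishing ATP dependence requires a second level, so repeat at 5 mM. Then confirm any genotype difference at 10 µM IP3.

Since two processes shape the curve, fit each side separately:

Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p)

Here A1 and A2 are the limiting values, K is the halfway concentration and p is the slope. Selectively weakened inhibition predicts unchanged activation and greater Po on the descent. The mutant should still stay closed without IP3, while expression-matched cells may show heightened agonist sensitivity, spontaneous puffs and slower puff decay. Check both, and reconsider pipette conditions if only the cells differ.

The saturation arithmetic does not explain why masking occurs. Evidence is confined to one site in human homotetramers, and the idea that high ATP exposes another inhibitory site is untested. Recording at both levels checks each new case.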